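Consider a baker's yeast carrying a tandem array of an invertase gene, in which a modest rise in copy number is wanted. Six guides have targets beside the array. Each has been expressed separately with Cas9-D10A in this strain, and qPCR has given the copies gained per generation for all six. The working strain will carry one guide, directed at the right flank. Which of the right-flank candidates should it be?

Choose the candidate with the highest measured gain. Holding back on guide strength matters when an array is nicked on both flanks. There, limited evidence shows that two strong nicks can deliver less than their summed rates, or fail, so a strong guide is given a moderate or weak partner. This strain receives only one nick, and there is no second nick to interfere with it. The rates were also measured at the very positions to be used, so the ranking applies directly. Induce the best guide, follow copy number by qPCR, and select clones by invertase activity.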